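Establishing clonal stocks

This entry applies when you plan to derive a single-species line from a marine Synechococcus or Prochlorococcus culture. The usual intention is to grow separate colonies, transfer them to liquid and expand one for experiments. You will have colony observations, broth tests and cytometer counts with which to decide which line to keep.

Pour-plate colonies frequently retain heterotrophs. For contaminated strains, try the filter procedure below. It purifies several Synechococcus strains, but among Prochlorococcus, clean clones are established only in LLIV. MED4, NATL2A, SS120 and MIT9211 fail on these filters, and MIT9312 grows only undiluted.

1. Assess the stock with marine broth, a sterile-medium control and SYBR Green cytometry. If broth stays clear for three days and no stained cells lack chlorophyll, plate only for clones.
2. Get heterotrophs below 50%, preferably 10%, by exponential-phase passage, so that fewer reach each spot.
3. Prepare seawater with Pro99 nutrients, 0.3% low-melting-point agarose, 1 mM fresh sulfite and 6 mM bicarbonate. Add Henriciella at 35°C to 100,000 cells/mL to support growth, and pour.
4. Cover the set agar with a 47 mm, 0.2 µm polyethersulfone filter. Immediately apply twelve 10 µL spots at 125 cyanobacteria/mL, making single founders likely.
5. Prepare separate denser spots, up to undiluted, and a pour plate to help interpret failures.
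6. Dry spots fully under laminar flow for 30–60 minutes. Incubate sealed and upright for four to six weeks. Dense spots should appear within two.
7. Transfer many colonies from the most dilute spots into 200 µL of Pro99 each. Since some may be dirty, test 20 µL in 180 µL of broth, then confirm by cytometry after growth and after scale-up.
8. Replate contaminated picks, because a second round can work.

Why this works is unsettled. The membrane may admit helpful chemicals while its dry surface stops contaminants swimming. Alternatively, dilution may do most of the cleaning, with the filter keeping helpers out of picks. Neither explanation changes the steps.

If only controls grow, first try another helper, ideally from the source culture, although this fix is unproven. If that fails, or nothing grows, move to liquid dilution.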